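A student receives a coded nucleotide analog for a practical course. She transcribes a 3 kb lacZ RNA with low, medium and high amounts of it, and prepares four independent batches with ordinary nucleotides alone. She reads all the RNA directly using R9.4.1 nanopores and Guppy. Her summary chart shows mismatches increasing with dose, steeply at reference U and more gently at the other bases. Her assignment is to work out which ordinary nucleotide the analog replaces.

In R9.4.1/Guppy direct RNA data, uridine is miscalled more than any other base, and it can show the largest overall rise in errors even when the modification sits on cytidine.

**Question 1. What can she conclude from her chart?**

She can conclude that the analog affects the reads in a dose-dependent way. She cannot name the base, because pseudouridine and biotinylated cytidine can both give this picture. One plausible but untested reason is that about five nucleotides influence the signal at once, letting an altered base spoil a fragile U call nearby. Removing the average background would leave the same ambiguity, as the new errors really do occur at U.

**Question 2. Which calculation answers the assignment?**

She must compare each position with itself in the ordinary batches. For every site, she finds e = mismatches / (matches + mismatches), followed by score = e(analog) − mean e(controls). Variation among the four controls tells her how many reads a site needs and how large a score exceeds noise.

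She then orders the sites by score and tallies reference bases in the upper and lower 5%, about 150 sites apiece. She wants a base that is more frequent in the upper group than in either the lower group or the RNA overall. If C meets that test, C is her candidate, however steep the U curve was.

**Question 3. How should she test and qualify her answer?**

She should confirm that changing the cutoff preserves the enrichment and that ranking control against control removes it. Indel rates and dwell times in five-base windows centered on the candidate offer further evidence, weighed by size of change rather than significance.

Her result suggests a parent base without establishing the exact chemistry or which molecules carry it. A 2′-O-methyl analog could mislead her entirely. Because the approach has had little validation across sequences, she should also try known analogs in lacZ.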